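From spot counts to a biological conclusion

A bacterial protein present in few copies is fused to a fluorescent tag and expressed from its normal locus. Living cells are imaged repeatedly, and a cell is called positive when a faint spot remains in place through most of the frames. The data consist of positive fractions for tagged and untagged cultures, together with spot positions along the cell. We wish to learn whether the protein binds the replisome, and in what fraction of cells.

Start with the ways a cell can become positive. It may contain bound protein, autofluorescence or noise, or unbound fluorophore that passes the persistence test. Untagged cells omit this last source, which can produce foci in about 30% of cells even when they themselves score under 1%. Its cause is unknown and laboratories disagree about it, so measure it on your instrument.

1. Reproduce the background. Remove the target's coding sequence from the fusion, retaining the fluorophore and its transcription and translation signals. Do this for each promoter, and compare brightness and growth. Scoring stable foci separately from transient ones, call this strain's stable fraction b and the fusion's f.

2. Separate the sources. Let s be the fraction with detectable specific foci. A negative cell must lack both kinds, so if they arise independently, 1 − f = (1 − s)(1 − b). Rearranging gives s = (f − b)/(1 − b). When f equals b, s is zero however large f may be. Repeat independently, and distrust differences of a few percentage points.

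3. Account for position. Spots scattered over the nucleoid enter the expected fork windows with probability equal to total window length divided by nucleoid length. Generous windows therefore capture most background spots too.

4. Remove replication. Wash stationary-phase cells, keep them in salts, and confirm that they are not growing. Heat itself can reduce foci, which makes temperature-sensitive mutants risky. Fork association requires the growing fusion to exceed both b and this non-replicating value. A persisting excess might reflect nonspecific DNA binding or slow diffusion.

5. Determine what s can register. Image replisome subunits of known stoichiometry. If three-copy subunits rise above background but a single-copy subunit does not, report no excess as no binding detected at three copies per fork. Fewer copies, short visits, and binding at a minority of forks remain possible.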